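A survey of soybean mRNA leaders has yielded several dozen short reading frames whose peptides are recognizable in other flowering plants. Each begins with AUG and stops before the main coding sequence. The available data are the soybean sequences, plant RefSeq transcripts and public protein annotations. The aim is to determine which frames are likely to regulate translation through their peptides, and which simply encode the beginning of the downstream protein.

Begin with what each explanation puts into a database. A true N-terminal segment should usually be joined to its protein, appearing separate through occasional splicing differences or annotation errors. A regulator should usually be separate, but its gene can also yield joined splice variants in many lineages. Both explanations therefore predict distant fusions, and rejecting on their presence loses regulators. What tends to differ is their share, which leads to this procedure.

1. Collect homologs by tBLASTx against RefSeq, allowing E-values up to 2000 because uORFs are short. Require a main ORF match at E below 0.1, in frame within the transcript's largest ORF.
2. Let F count transcripts whose uORF match lies inside that ORF, in any frame, and S count the rest. With F + S of at least ten, compute R = F / (F + S).
3. Place the boundary above known regulators. Since these can reach about a quarter, set aside plant candidates with R of 0.3 or more. Confirm that known regulators pass on your release. Fragments can also fall just below 0.3, so that range remains unresolved.
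4. Require the same peptide region in at least three orders, with median pairwise Ka/Ks below 0.5 using one sequence per order. This supports constraint under either explanation.
5. Inspect protein databases and splice annotations. Tolerate fusions in a few species, and flag widespread ones as ambiguous but still testable.
6. Compare a native leader reporter with one whose conserved region is frameshifted, restoring the frame before the stop. Normalize activity to a co-transfected control, then divide by normalized reporter mRNA. Higher mutant translation supports sequence-dependent repression. No change is inconclusive, since a metabolite or condition may be needed.

The boundary is empirical, its error rates are unknown, and evidence for regulators near it rests on one family. Passing does not prove function.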